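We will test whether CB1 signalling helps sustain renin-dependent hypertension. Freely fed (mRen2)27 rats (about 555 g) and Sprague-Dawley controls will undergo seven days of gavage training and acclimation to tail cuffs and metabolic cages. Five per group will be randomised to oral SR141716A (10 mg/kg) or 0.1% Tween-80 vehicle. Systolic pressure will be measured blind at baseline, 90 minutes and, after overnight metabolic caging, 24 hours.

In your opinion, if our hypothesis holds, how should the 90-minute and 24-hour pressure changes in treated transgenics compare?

I'll start with exposure. SR141716A is absorbed quickly enough for 10 mg/kg to give substantial CB1 blockade by 90 minutes. If CB1 signalling helps sustain this hypertension, for instance by supporting sympathetic outflow, pressure should already be falling by then. The drug is lipophilic and fairly long-acting, so I would expect some blockade to remain the next day in these heavy rats, although concentrations will be well past their peak.

I do wonder about feeding. CB1 blockade suppresses appetite, and the treated rats might eat only half their usual chow overnight, which could lower pressure independently. That would be a shortfall of roughly 10 to 15 g, with its sodium and some accompanying water, in a well-nourished 555 g animal. My rough estimate is that one such night would lower pressure by a few mmHg. Removing an important support for severe hypertension should lower it by tens of mmHg, so feeding would need several times its likely effect to reverse the comparison. It could blur a very small residual change at 24 hours, which makes the cage intake records useful, but it cannot explain a large fall at 90 minutes.

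I also consider whether gavage and overnight caging could raise pressure unequally at the two readings. A week of acclimation should limit that, and the vehicle group shares both the handling and the time of day, so subtracting its change accounts for most of what remains.

If the hypothesis holds, I expect a clear fall in treated transgenics at 90 minutes, perhaps roughly 20 to 40 mmHg relative to vehicle, and a smaller but probably still evident reduction at 24 hours as pressure recovers towards baseline. The Sprague-Dawley rats should change little at either time.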